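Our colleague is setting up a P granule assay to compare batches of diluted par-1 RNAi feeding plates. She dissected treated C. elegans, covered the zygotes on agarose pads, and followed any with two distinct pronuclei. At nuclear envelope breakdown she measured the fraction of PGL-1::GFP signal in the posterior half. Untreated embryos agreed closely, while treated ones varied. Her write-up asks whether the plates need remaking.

Most people would pour new plates and score more embryos, but that leaves a possible handling artifact untouched. Flattening a zygote before weakened polarity is established can add variation that untreated controls never reveal. She should first repeat the assay with embryos that polarized in the mother. For all treatments, count only those at or beyond maternal pronuclear migration when covered. Two distinct pronuclei can appear earlier, and waiting cannot undo early pressure. Because this extrapolates from one mutant to RNAi, she should compare averages and variability for early and late mounts from one batch.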